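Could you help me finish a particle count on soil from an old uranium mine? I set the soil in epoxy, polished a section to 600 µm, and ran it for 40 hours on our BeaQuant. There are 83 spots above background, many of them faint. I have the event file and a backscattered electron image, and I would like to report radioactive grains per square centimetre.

Check each spot against time before counting it. At 600 µm, surface air pockets can create weak false spots in a gas detector. Spectra cannot reliably identify them, and they move with the section just as grains do.

1. Split the timestamps for every spot, including bright ones, into 25 equal bins. Keep the early hours, and plot each bin's fraction of the counts.
2. Read the shapes. Uranium grains stay steady, air pockets tend to rise for roughly 4–10 hours and then plateau, and dust or electronic discharges tend to fade. Artifacts can also be erratic.
3. Test flatness with χ² = Σ(n − m)²/m, where n is each raw bin count and m is their mean. Merge bins until m exceeds five, and use one fewer degree of freedom than bins. Sparse, flat profiles remain inconclusive.
4. Overlay your electron image. A rising signal over a void strongly suggests an artifact. Confirm steady spots by elemental mapping, although a missing match does not disqualify them.
5. If doubts remain, polish below 100 µm and reacquire, accepting some grain loss.

Base your density on steady sources, and report probable artifacts, unresolved spots and thickness alongside it.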